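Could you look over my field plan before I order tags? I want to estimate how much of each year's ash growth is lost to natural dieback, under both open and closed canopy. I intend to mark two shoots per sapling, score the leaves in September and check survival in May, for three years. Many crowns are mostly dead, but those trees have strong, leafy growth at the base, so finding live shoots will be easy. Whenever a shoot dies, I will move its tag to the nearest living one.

Change which shoots get the tags. That strong basal growth can stay much healthier than ordinary branches, even on very susceptible trees. Moving tags onto it each year could create an apparent recovery.

Use the terminal shoots of two reachable branches, and note shoot origin and crown dieback. Move tags only to ordinary branch shoots, and replace dead saplings with symptomatic ones. Where only vigorous sprouts remain, follow them as their own series.

Each September, count leaves, necrotic leaves and scars. Each May, code deaths from girdling below the annual growth as missing.

Provisionally separate shoots bearing over 20 leaves. Support for that boundary is slight, so inspect necrosis and mortality by leaf number and origin within each plot and year.

For ordinary shoots, use binomial logit models with tree and plot-by-year random effects. Predict necrosis from crown status and cover, then mortality from both plus necrosis probability and defoliation. Rerun with the vigorous shoots as a sensitivity check, but give the ordinary-shoot figure as your main estimate.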